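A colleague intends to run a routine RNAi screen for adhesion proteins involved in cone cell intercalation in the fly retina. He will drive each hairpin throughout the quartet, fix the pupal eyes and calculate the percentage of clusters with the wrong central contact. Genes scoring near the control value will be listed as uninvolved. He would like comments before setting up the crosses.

Most people would begin just as he does, by depleting the whole quartet and looking for failures. That screen would probably discard Hibris. Its knockdown in all four cells has little effect, whereas knockdown limited to the cells giving up their contact prevents intercalation in a substantial minority of clusters. Junctions may compete through relative adhesion, which even depletion would leave balanced, but that is only one possible explanation.

The plan also leaves out the two pigment cells wrapped around the quartet. When both lack Roughest, most clusters go wrong.

For his apparent negatives, he should express the same hairpins in marked clones and log the status of all six cells. He should then divide clusters according to whether the affected cells give up contact, acquire it or wrap the group, distinguishing one affected partner from two. Merging those categories would weaken the signal. With wild-type clusters in the same eye already finished, he can ask whether any mixed category is defective more frequently than clusters expressing the hairpin in all six.

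I recommend starting the crosses and adding this second round before any gene is listed as uninvolved.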